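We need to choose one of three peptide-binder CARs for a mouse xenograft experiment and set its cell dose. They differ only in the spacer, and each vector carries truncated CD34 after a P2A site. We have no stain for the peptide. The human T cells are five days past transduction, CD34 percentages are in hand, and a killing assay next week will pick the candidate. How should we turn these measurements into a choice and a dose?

Start from what CD34 counts. Translation yields two separate proteins, each of which folds and decays on its own. If a fraction f of cells is transduced and each holds an average amount e of CAR, the culture's CAR content is proportional to f × e. Dosing by CD34 corrects f, but e can be nearly zero for just one spacer. You could discard a good design as a poor killer.

Measure e before ranking. Run equal lysate protein on a reducing western blot, including donor-matched untransduced cells, and probe for cytoplasmic CD3ζ. The CAR is the additional band above endogenous CD3ζ, which runs near 16 kDa. Since unsaturated CAR signal divided by GAPDH signal tracks f × e:

Relative e ≈ (CAR / GAPDH) / f.

This estimate has no validated cutoff and does not establish surface display.

If values are comparable, equalize f with untransduced cells, compare killing, and calculate total cells per mouse as the desired transduced dose divided by f. Substantial differences confound the ranking. If a band is nearly absent, a larger dose is no remedy. Sequence that plasmid and retest without the marker cassette before choosing.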